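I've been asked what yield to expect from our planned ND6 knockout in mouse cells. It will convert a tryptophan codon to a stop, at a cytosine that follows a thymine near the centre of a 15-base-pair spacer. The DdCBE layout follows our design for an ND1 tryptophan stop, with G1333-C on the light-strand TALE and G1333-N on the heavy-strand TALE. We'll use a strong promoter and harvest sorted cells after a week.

This borrows the handedness of one editor for a new target. The placement of a split deaminase's halves steers it towards a particular strand, probably by controlling how it docks on the helix. A layout therefore transfers only if the new base is on the same strand as the old one, whatever the amino acid.

Tryptophan stops need an edit on the noncoding strand. For ND1, that's the heavy strand, so the layout suits it. But ND6 is the one mouse mitochondrial protein whose coding sequence is on the heavy strand, which puts my cytosine on the light strand. I expect this design to underperform, though I can't say by how much, and we might wrongly write off the codon.

I'll ask for G1333-C on the heavy-strand TALE, opposite my cytosine, and G1333-N on the light-strand TALE. The borrowed layout can serve as the reciprocal control at the one-week harvest. I'll quote 40–70% per round only as what a selected pair can reach in the better orientation. With that promoter I also expect off-target editing at several times background. If sequencing confirms it, I'll add a 3′ hammerhead ribozyme, T2A linkage or both, then remeasure the ND6 yield.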